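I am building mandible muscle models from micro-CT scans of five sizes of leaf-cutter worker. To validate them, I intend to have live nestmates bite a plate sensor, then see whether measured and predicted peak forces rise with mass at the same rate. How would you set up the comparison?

Convert the live bites to peak forces first. Force varies with gape, and in one leaf-cutter species, possibly others too, larger workers bite sensors at narrower gapes. Divide each reading by the modelled fraction of peak at its angle.

Don't assume the best angle is either constant or size-dependent. Fit a common optimum, separate optima by size, and a common optimum with size-dependent stress or curve shape. If exponents differ and no fit clearly wins on withheld bites while peaking within your measured gapes, validate your scan models against the whole range.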